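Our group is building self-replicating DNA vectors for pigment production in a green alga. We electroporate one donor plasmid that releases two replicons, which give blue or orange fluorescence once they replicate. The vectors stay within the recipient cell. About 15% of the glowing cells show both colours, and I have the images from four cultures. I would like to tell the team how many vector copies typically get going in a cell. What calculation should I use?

Most people would calculate 4 artanh(0.15), but that presumes equal founding, and one donor ensures only equal delivery. If one colour dominates, doubles become rarer and the true mean could be around twice your estimate. I cannot predict the skew in algae, so measure it.

Rescore each culture as blue-only (U), orange-only (O) and double (D). For independent Poisson founders, blue contributes ln(1 + D/O) and orange contributes ln(1 + D/U). Report their sum as the mean founder number, together with each colour's share of it. Your 15% alone establishes only a minimum.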